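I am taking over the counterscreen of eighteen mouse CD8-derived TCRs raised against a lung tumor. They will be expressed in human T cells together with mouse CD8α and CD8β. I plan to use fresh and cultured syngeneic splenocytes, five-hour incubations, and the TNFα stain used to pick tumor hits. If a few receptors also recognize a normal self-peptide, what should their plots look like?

Most people would ask whether human T cells can engage mouse MHC properly, but supplying both mouse CD8 chains covers that.

What holds my attention is that the event and its signal have different requirements. When a signal needs something extra, true positives that lack it merge with the negatives. I remember this from NMR maps of sugar binding, where an important contact can disappear because its spectral line broadens, probably through exchange between bound and free states.

For me, the contact is TCR recognition, and the extra need is a stimulus strong enough for cytokine synthesis. Splenocytes probably carry less antigen than tumor. The self-reactive plots may therefore look almost like my irrelevant controls, and I would pass those receptors as tumor-specific.

The same cells can be plainly positive for CD107a, since degranulation seems to take less stimulation. So a flat TNFα plot won't clear anything, and CD107a becomes my main readout. I'll have the antibody present throughout, with brefeldin A and monensin for the last four hours. I'll also titrate a known peptide onto splenocytes with its matching TCR to find both detection limits. Any receptor reproducibly positive for CD107a gets flagged, even with TNFα at baseline.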